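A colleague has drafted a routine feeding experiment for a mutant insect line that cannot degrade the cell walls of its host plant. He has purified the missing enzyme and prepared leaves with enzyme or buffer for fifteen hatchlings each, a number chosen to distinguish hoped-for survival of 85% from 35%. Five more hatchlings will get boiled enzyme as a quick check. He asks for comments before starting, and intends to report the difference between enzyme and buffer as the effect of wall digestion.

The customary comparison of enzyme with buffer changes two things at once, since it supplies both a catalyst and an easy meal. The dose looks trivial beside total leaf protein, but these insects cannot reach much of that. Boiled enzyme may well rescue some of them, and five animals could not show whether it had.

He should make boiled enzyme a full group, confirm its inactivity, and use it as the reference for catalysis. He should also add an unrelated protein, such as albumin, at identical mass and with identical wetting agent. Its advantage over buffer measures what protein alone provides.

The groups must then grow. Placing both controls halfway, at 60%, the requirement for 80% power at two-sided 5% significance is 7.85 × (0.60 × 0.40 + 0.85 × 0.15)/0.25², or about 47 each, for catalysis. The same calculation for 35% against 60% gives 59. Shared cages multiply these by 1 + (m−1)ρ, for m cage mates with correlation ρ, and his Cox survival model should account for cages too.

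Support for the halfway figure is slim, so he should also calculate for 50% and 70%, and preferably run a pilot.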